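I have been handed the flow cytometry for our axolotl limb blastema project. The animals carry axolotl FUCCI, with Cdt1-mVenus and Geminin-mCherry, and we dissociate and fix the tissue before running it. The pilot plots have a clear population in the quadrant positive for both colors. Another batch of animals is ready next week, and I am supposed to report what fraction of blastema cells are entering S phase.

That quadrant can mix two stages, because this reporter shows both colors at G1/S and again from G2/M through mitosis. A brief EdU pulse would miss both groups. I'll label until fixation for longer than G2 plus M (about 9 hours in spinal cord), without letting labeled daughters reach G1/S. Unlabeled double-positives are then G1/S, and labeled ones are G2/M. My answer is the quadrant's fraction times its EdU-negative share. Labs' results are mixed, so I'll film blastema cells to confirm both windows and check that mitoses carry EdU.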